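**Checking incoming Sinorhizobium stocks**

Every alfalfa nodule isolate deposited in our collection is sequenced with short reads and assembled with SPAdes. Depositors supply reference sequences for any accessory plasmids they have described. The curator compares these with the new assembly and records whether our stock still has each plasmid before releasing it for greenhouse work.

1. Check the reads before recording any plasmid as missing, because SPAdes can eliminate a fully sequenced plasmid from contigs and graph alike. How often this affects rhizobia is uncertain.
2. Map trimmed reads against the assembly and reference together, so that shared regions register as ambiguous.
3. Accept nearly full-length coverage as presence when depth relative to the chromosome resembles that of confirmed carriers. Mobile elements alone could originate elsewhere.
4. Enter "not detected in the reads" when deep data lack plasmid-specific coverage, because sample preparation can also lose plasmids.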